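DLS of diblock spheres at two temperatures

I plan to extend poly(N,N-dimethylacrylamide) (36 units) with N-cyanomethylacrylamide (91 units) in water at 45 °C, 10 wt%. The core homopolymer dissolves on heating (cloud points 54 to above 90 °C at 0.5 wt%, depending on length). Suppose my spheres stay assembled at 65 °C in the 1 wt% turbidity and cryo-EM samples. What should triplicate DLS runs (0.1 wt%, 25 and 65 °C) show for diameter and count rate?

Intact spheres would give a similar or slightly swollen diameter at 65 °C and a comparable count rate. That prediction, however, carries a result at 1 wt% over to a sample ten times more dilute.

Assemblies coexist with free chains, whose equilibrium concentration rises steeply as the core approaches its dissolution temperature. A 91-unit core is fairly short, and both dilution and the attached hydrophilic block should lower that temperature relative to the homopolymer at 0.5 wt%. At 65 °C it is therefore probably near its transition. For illustration, a free-chain concentration of 0.2 wt% would leave 80% of the polymer assembled at 1 wt%, but none at 0.1 wt%. Even 0.05 wt% would remove half the assembled material from the DLS sample while going unnoticed in the concentrated one. Persistence in turbidity and cryo-EM thus offers little assurance.

The solvent also differs between the two runs. Water's viscosity falls from about 0.89 to 0.43 mPa·s, so retaining the 25 °C value would roughly halve the calculated diameter. Instrument software normally corrects this, and the error would not affect count rate.

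At 25 °C, DLS should show spheres, roughly a few tens of nanometres across, with strong scattering. At 65 °C, the likeliest result is substantial or complete dissociation, with a sharply lower attenuation-corrected count rate and a population of free chains roughly 5 to 10 nm across. A few surviving swollen particles could keep the intensity-weighted diameter high, making count rate the better indicator. This would not contradict the 1 wt% observations. The extent of dissociation needs measuring, ideally with a series from 0.1 to 1 wt% held at 65 °C until stable, comparing corrected count rate per unit concentration.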